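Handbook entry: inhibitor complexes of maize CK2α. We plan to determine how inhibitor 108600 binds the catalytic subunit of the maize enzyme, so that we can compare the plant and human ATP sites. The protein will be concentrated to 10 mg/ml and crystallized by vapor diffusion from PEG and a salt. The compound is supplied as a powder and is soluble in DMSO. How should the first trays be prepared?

Begin with the inhibitor dissolved in a mixture of Cremophor EL, ethanol and PEG 400. With human CK2α1 in PEG/ammonium sulfate, 108600 added from DMSO produces heavy precipitate and no crystals, while the same compound added in this mixture produces thin, well-diffracting plates. Transfer to the maize enzyme is unproven, so the procedure includes checks.

1. Make up 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Include everything, because which ingredients matter is unsettled.
2. Dissolve the powder in this at 10 mM. This is the key choice, since dissolving well in DMSO does not make that stock suitable for a drop.
3. Choose a reservoir that suits the maize protein, as each protein has its own requirements. For reference, the human complex grows from 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5.
4. Combine 1 µl of protein and 1 µl of reservoir on a cover slide, then add 0.2 µl of stock. This supplies about 0.9 mM inhibitor, matching the human recipe.
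5. Set a ligand-free drop as well, to show whether this batch of protein can crystallize at all.
6. Seal the wells and keep them at 20 °C, the temperature that works for the human complex. Inspect them immediately and the next day to catch heavy precipitation early.
7. Collect diffraction data and calculate an omit map, because a crystal grown with a compound need not contain it.

If you already have ligand-bound maize crystals from a DMSO stock, keep that stock. Otherwise, put the first portion of powder into the Cremophor mixture.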